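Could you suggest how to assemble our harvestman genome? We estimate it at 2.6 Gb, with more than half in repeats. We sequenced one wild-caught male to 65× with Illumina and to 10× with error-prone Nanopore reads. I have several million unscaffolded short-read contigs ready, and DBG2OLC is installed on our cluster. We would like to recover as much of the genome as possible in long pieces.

Among millions of contigs from a repetitive genome, often only a minority mark a single location reliably. DBG2OLC uses contigs as landmarks for overlapping long reads, so including repeats, errors and scraps can shorten and fragment your assembly.

1. Draw a scatterplot of depth against length. Read the single-copy depth from the long contigs, since trimming and k-mer counting put it below 65.
2. Retain contigs exceeding 300 bp at roughly 50% to 150% of that depth. Try a lower minimum too, because your wild male may have real half-depth sequence. Be prepared to drop most contigs and perhaps 40% of their bases, which can return through the long reads.
3. Assemble with reads of 1 kb or more and `k 17 AdaptiveTh 0.001 KmerCovTh 2 MinOverlap 20 RemoveChimera 1 LD 0`.
4. Repeat without filtering and compare N50 and total length, as the typical gain is unknown.
5. Call consensus with the matching contigs, polish with Illumina reads, and inspect BUSCO and read mapping for signs of duplication or misjoins.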